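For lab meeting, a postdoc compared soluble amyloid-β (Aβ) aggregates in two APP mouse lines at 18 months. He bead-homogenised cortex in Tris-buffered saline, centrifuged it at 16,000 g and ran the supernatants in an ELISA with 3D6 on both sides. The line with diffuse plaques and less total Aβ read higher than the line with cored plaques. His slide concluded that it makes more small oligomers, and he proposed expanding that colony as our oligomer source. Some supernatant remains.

The reading may be sound, but it does not yet justify the colony. A 16,000 g spin leaves large aggregates in suspension, probably including pieces of diffuse plaque freed by the beads, while dense cores mostly sediment. A line whose Aβ deposits quickly and loosely can lead in this fraction and still have the fewest small oligomers.

He should mix and split each remaining supernatant, spin one part at 100,000 g, and assay both parts in dilution series. With C16 and C100 as the concentrations before and after, 1 − C100/C16 gives the sedimentable share. He should then rank the lines on the 100,000 g fraction, using volume multiplied by the dilution factor that reaches his target signal. The cored-plaque line may well win. Evidence for this reversal is sparse and the mechanism is inferred, so his own measurement should decide.

If he only needs strong aggregate signal at 16,000 g, the diffuse line remains a good source, provided he mixes the extract while dispensing and does not clarify it further.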